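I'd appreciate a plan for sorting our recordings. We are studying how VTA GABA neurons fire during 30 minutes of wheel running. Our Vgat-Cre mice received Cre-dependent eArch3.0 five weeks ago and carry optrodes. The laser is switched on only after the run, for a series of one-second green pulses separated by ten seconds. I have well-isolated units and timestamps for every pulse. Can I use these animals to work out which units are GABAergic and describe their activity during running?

A neuron's response to light tells you about inhibition on the timescale over which you illuminated it. That matters when VTA GABA cells must stay suppressed for many minutes, because eArch3.0 can lose its effect within the first minute of continuous light, and eNpHR3.0 is then the better starting choice. Findings on this are sparse and vary among labs, so anyone needing prolonged suppression should check firing throughout the exposure.

Your light lasts one second at a time, and the half hour of running takes place with the laser off. Arch is well suited to that job, so keep these mice and do ordinary optical identification.

1. Confirm that each unit's waveform and isolation are stable from the run through the pulse series, so that the label belongs to the same cell.

2. Align spikes to pulse onset. For every trial, count spikes during the illuminated second and during the dark second just before it.

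3. Subtract the mean light-on count from the mean light-off count to obtain the unit's firing decrease.

4. Shuffle the on and off labels many times, recalculating that difference each time. Accept the unit if its real decrease is greater than 95% of the shuffled values.

5. Inspect the rasters for a prompt, repeatable drop. A delayed response may come through the circuit, so treat it cautiously. A unit that fails the test could still be a GABA cell with little opsin or little light reaching it.

6. For accepted units, return to the running session and compare firing during running bouts and rest.

Report these cells as putative GABA neurons identified by light-evoked inhibition. Your conclusion requires only that they respond for a second, which is exactly what the pulses test. There is no reason to change the virus or add a long illumination pilot.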